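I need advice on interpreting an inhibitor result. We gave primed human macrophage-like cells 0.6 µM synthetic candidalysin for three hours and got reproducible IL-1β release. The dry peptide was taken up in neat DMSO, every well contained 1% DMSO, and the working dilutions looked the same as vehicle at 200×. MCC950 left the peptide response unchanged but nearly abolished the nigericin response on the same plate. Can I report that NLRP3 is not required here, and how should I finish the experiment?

Yes, the straightforward reading is reasonable. I would worry if the powder had gone into water, where candidalysin tends to persist as microparticles. Those make it seem less active and can provoke NLRP3-dependent release of their own. The remedy is to start in neat DMSO, work near or below 1 µM and look for particles. Your preparation already meets those conditions, so keep your stock and finish as you would any inhibitor study.

1. Repeat on independent cultures with the same priming conditions. Include vehicle, peptide and nigericin, each with and without inhibitor.
2. Give 2 µM MCC950 one hour before stimulation, keeping total solvent equal between wells. Nigericin must be inhibited in each run for a negative peptide result to mean anything.
3. Add a dose on either side of yours, such as 0.3 and 1 µM. This shows whether you are on the rising part of the curve, where partial inhibition is easier to detect.
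4. Collect supernatants at three hours and measure both IL-1β and LDH. Use untreated and fully lysed cells to scale the LDH readings, and confirm that vehicle alone is tolerated.
5. Blot for mature 17-kDa IL-1β. An ELISA may also detect precursor spilled from damaged cells.
6. Calculate the ratio of inhibited to uninhibited release for each culture and report it with a confidence interval. That tells readers how large an effect you could have missed.

If the pattern holds, write that release was insensitive to NLRP3 inhibition in these cells at these doses. State the solvent, and avoid calling the preparation entirely particle-free, since light microscopy misses nanoparticles. Other groups have obtained mixed results, so check the conclusion in NLRP3-deficient cells if you can. Your experiment does not settle what naturally secreted candidalysin does during infection.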